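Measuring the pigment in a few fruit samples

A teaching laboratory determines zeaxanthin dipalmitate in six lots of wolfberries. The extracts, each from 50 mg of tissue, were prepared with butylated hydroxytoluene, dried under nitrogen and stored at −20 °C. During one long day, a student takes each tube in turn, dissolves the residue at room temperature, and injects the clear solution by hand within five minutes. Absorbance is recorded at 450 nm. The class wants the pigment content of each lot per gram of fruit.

Ordinary external calibration is appropriate here. Very apolar esters can be badly underestimated when their solutions wait for hours in a chilled autosampler, probably because they slowly crystallize. That is the reason for holding queued extracts at 20 °C. In this exercise the extracts are cold only while dry, and each solution goes onto the column within minutes of being made at room temperature. The last sample spends no longer in solution than the first, so the class can proceed as planned.

1. Let each tube reach room temperature before opening it, so that moisture does not condense on the residue.
2. Dissolve the residue in 0.3 mL of methyl tert-butyl ether, add 0.6 mL of ethanol, mix, filter and inject. Work in subdued light.
3. Inject a solvent blank and a series of freshly prepared standards in the same solvent. Fit a straight line to peak area against concentration.
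4. Identify the diester in each sample by comparing its retention time with that of the standard, and integrate all the peaks in the same way.
5. If a peak exceeds the calibrated range, prepare a tenfold dilution and inject that.
6. Calculate the concentration as (area − intercept) / slope. Multiply by 0.9 mL and by any dilution factor, then divide by 0.050 g. A concentration in micrograms per milliliter gives a content in micrograms per gram.
7. Estimate precision from independent extractions of one lot, since repeated injections of a single solution leave out the variation from sampling and extraction.

Report the six contents with that precision, and state whether they refer to fresh or dried fruit. The values need no adjustment for waiting time, and differences well beyond the replicate scatter can be read as differences between the lots.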